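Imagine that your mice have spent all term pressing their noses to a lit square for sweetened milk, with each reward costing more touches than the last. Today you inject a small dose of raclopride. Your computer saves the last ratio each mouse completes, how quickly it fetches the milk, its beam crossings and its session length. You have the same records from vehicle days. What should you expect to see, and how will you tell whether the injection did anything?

Those touches and trips for milk come from long practice with cues, while beam crossings also come from unprompted wandering. Weak dopamine blockade can suppress wandering first, so make two predictions: task performance may hold, and activity may drop. Fetching milk promptly cannot rule out motor effects, because fetching is practised too. Divide each beam's crossings by session minutes and compare with that mouse's vehicle rate. If rates fall, treat the drug as active, however normal the task looks. Evidence for this ordering is slim, so check it in your own animals.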